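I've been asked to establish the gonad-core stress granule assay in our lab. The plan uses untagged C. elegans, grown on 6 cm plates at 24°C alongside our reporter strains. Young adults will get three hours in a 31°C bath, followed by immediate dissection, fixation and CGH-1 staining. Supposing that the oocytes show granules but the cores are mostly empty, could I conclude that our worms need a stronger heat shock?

The usual fear is that granules dissolve before anyone sees them, but that takes hours and I'll be fixing immediately.

I'm less comfortable with a growth condition inherited from other work. Living things adjust to their surroundings, and the adjustment can still be in force when a standard stimulus arrives. Heart fibroblasts come to mind: after days at low density they give weak calcium signals to a normally effective hormone dose, for reasons nobody has established. Here the stimulus is the bath, and the background is a life spent at reporter-strain temperature. I might blame an adequate dose, raise it, and saddle the lab with a needlessly harsh assay.

The analogy can't tell me which tissue would suffer, but that much is known. Rearing at 24°C cuts large core granules to under a tenth of animals while sparing oocyte granules, and untagged worms are affected too. Acclimation may be responsible. Empty cores would therefore be no grounds for more heat. I'll keep the assay worms fed at 20°C from hatching, record the incubator's real temperature, and use them 18–20 hours after mid-L4. The shock stays at 31°C for three hours, and I'll look for large core granules in about 85–100% of heated animals.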